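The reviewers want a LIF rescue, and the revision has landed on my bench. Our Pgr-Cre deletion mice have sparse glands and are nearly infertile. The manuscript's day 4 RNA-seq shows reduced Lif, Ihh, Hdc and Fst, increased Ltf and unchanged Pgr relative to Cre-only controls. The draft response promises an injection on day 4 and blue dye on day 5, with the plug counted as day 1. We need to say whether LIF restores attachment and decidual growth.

A blank uterus on that schedule would have us writing "LIF cannot rescue" when we might simply have dosed too soon. Those transcripts indicate blunted progesterone action, which can delay the priming that LIF requires.

I'll add day 5 mutant samples and ask whether the progesterone targets and Ltf have reached day 4 control values. Only one line supports that lag, so ours needs measuring. Without any recovery, a later dose holds little promise. With recovery, mutants get vehicle or 50 µg intraperitoneal LIF at 09:00 on day 5, followed by dye and COX2 staining on day 6. Spare protein can go to a day 4 arm.

For decidual growth, day 7 mutants belong beside day 6 controls, matching time since attachment. Low Bmp2 or Wnt4 would prompt a diapause experiment to test longer priming. I'd ovariectomize both genotypes on the morning of day 4, maintain them on 2 mg subcutaneous progesterone daily from day 5, and activate on day 9 with 25 ng subcutaneous estradiol and 50 µg LIF. Collections on days 10, 11 and 13 would cover attachment and decidualization, but would say nothing about term.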